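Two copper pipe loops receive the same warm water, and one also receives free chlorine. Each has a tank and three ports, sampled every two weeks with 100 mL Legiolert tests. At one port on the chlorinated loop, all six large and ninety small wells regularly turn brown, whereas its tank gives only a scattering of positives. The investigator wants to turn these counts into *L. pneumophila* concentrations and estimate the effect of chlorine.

Start with what makes a well change. If culturable target organisms are randomly dispersed at concentration c, a well of volume v receives at least one with probability 1 − exp(−cv). Other bacteria can also produce the signal. If these occur independently at concentration b, then

P(positive) = 1 − exp[−(c + b)v].

The visual MPN therefore estimates c + b. Dilution scales both terms equally, and neither blanks nor positive controls measure b in the sample. Moreover, b is local. It can be negligible in the tank yet saturate every tray from a colonized port. Each tray thus needs its own evidence of identity.

To obtain it, sample positive wells of both sizes at random before disposal, using BSL-2 containment, and test them by species-specific PCR. If a fraction f are true, the chance that n all confirm is approximately f^n. Setting this to 0.05 gives the one-sided 95% lower bound:

f = 0.05^(1/n).

This is 55% for five wells and 74% for ten. Choose n accordingly, and report it with the MPN if all confirm.

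If any fail, test every remaining positive. Counting only confirmed large and small wells removes those due solely to b, so those counts go into the MPN table. Without them, the tray is unquantifiable. Multiplying the original MPN by f fails because, for a single well size with positive proportion p, the estimate is −ln(1 − p)/v. That is nonlinear and has no finite value at saturation.

Next, investigate b by streaking PCR-negative wells on BCYE agar, retesting colonies and identifying recurring organisms by 16S rRNA gene sequencing. Check c independently by collecting about a liter per location and concentrating the excess for plates and qPCR. A large b with a small c predicts full trays, plates without the target and intermittent qPCR detections, although qPCR also detects dead or nonculturable cells.

Finally, compare the loops using confirmed values alone. Showing that b is large does not show that c is zero.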